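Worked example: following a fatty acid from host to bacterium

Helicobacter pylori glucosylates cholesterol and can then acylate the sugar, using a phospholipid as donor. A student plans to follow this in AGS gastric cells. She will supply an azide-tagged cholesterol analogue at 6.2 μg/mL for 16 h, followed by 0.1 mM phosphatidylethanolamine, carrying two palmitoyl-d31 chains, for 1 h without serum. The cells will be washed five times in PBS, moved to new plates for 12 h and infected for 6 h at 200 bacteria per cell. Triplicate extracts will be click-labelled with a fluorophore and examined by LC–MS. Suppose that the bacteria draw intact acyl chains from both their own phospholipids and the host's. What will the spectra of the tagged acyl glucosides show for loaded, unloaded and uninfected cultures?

If I imagine this experiment giving a wrong answer with clean controls, the likeliest story is that the bacteria obtained deuterated lipid that had never been part of a host cell. Unloaded cultures contain no deuterium and uninfected cultures lack the bacterial enzymes, so neither would reveal that.

Could the source be phospholipid stuck to the dish? Dipalmitoyl phosphatidylethanolamine is poorly soluble and could well survive PBS washes on plastic. But the cells are moved to new plates, so that reservoir is left behind. Aggregates riding on the cells are harder to exclude. To account for the signal, though, they would have to survive five washes, replating and 12 h of membrane turnover and endocytosis, then outcompete the labelled membranes to which the bacteria attach. I would expect a minor contribution at most.

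I also wonder whether the host remodels the lipid during those 12 h. It will, but palmitate moved onto another phospholipid keeps its label and is still a host-supplied chain. Some dilution, elongation or desaturation would weaken the main labelled peak and perhaps add small satellites, without erasing it.

So I expect the unloaded, infected cultures to show a family of fluorophore-tagged acyl glucosides at ordinary masses, with bacterial-type chains such as 14:0 and cyclopropane 19:0, alongside 16:0, 18:0 and 18:1, to which the host can contribute. Loaded, infected cultures will show the same family plus a palmitoyl species about 31.19 Da heavier than its ordinary counterpart, or about 15.6 m/z units if doubly charged, probably eluting slightly earlier. The shift is 31 rather than 62 because only one chain is transferred. Ordinary palmitoyl product will remain, coming from both bacterial and unlabelled host lipid. Uninfected cultures will show the tagged sterol but no tagged acyl glucosides. The heavy peak can reasonably be read as transfer of a host fatty acid to the bacterial product.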